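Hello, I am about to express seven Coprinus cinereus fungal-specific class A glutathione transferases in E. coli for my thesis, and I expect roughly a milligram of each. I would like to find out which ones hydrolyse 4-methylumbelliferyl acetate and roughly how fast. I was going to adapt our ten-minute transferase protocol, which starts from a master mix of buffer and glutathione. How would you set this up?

Make two master mixes and allow a full hour. Your enzymes can turn this ester over without glutathione, at only a few to about twenty cycles per hour. Glutathione at 5 mM boosts certain isoforms but leaves others undetectable, so your single mix would give false negatives.

1. Prepare 30 mM Tris-HCl, pH 8.0, both plain and with 5 mM glutathione.
2. Test every protein in both, using 200 µL wells with 2 µM enzyme and 200 µM ester.
3. Run each mix with ester but no enzyme. The blanks are not interchangeable, as glutathione cleaves the substrate on its own.
4. Add a mock E. coli purification. If it matches a protein's glutathione-free rate, suspect host esterase.
5. Record emission at 460 nm, with excitation at 355 nm, once a minute. Repeat with less enzyme wherever the curve flattens early.
6. Subtract the matching blank from each initial slope, and convert to rates with 4-methylumbelliferone standards.

Put both rates in your thesis, and list an isoform as active if either clearly exceeds background.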